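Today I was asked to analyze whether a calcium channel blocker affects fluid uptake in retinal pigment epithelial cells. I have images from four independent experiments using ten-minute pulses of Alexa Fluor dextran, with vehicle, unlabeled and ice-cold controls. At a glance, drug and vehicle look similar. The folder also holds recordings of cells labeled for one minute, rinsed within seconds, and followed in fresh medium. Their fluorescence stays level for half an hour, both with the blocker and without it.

My first question is whether ten minutes of accumulation can stand in for entry. It can't when cells send much of their fluid back out within minutes. A drug that slows both directions may then look inactive, and I would need a pulse of about one minute and a separate efflux measurement to understand it.

The recordings answer that question. Freshly internalized dextran stays put for three times the length of our pulse, in both conditions. The labeling was brief and the rinse quick, so rapid recycling should have been visible. With no appreciable exit, there is nothing for the blocker to suppress that could offset an entry defect. Signal is simply the average entry rate multiplied by time, and I can do the standard analysis.

1. I'll confirm that drug and vehicle images share acquisition settings within each experiment and that the signal isn't saturated.

2. I'll outline cells using the same rules throughout, with treatment labels hidden, and measure total dextran fluorescence per cell after removing the image background.

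3. I'll use the unlabeled cells to check autofluorescence. Then I'll subtract the mean of the ice-cold controls, which covers both autofluorescence and dextran stuck to the surface.

4. I'll average the corrected values for each condition within each experiment. Dividing by ten gives uptake in fluorescence units per cell per minute.

5. I'll calculate the blocker-to-vehicle ratio for each experiment and report the geometric mean with a confidence interval, counting the four experiments as my replicates.

6. I'll plot all four ratios and include the retention traces as supporting data.

If the interval is tight around one, I'll write that this dose has no detectable effect on fluid entry. If it is wide, I'll say how large an effect remains possible. Either way, the ten-minute protocol can stay as it is.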